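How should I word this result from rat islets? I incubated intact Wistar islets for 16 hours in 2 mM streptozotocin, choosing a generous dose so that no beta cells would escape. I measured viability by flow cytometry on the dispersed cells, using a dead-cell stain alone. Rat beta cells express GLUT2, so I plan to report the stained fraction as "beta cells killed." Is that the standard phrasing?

Your generous dose is the concern. In intact mouse islets, expect overnight selectivity near 1 mM, but near-total death, including non-beta cells, at just 1.5 mM. GLUT2 guarantees no sparing. Those thinly supported thresholds may differ in rats, so titrate downward.

Pool medium with dispersed islets, apply a fixable viability dye, then stain for insulin. Calculate living beta and living non-beta percentages of all cells, dead included, and divide each by its vehicle value, checking recovery with beads. Claim selectivity only where beta survival falls and non-beta survival stays near one.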